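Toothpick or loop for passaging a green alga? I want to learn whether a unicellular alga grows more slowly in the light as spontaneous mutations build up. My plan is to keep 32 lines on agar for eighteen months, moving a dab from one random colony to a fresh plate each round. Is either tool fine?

Use whichever lifts the entire colony. A dab samples one region, even when the colony is chosen randomly. In E. coli passaged on LB agar, always taking centers gives slower growth and better stress survival than always taking edges, although each colony starts from one cell. That is not established for algae, so control position without predicting a direction. Put a dot on each plate before spreading, and harvest the closest colony at the same age every round. Mix it thoroughly in sterile medium, and spread a dilution that gives isolated colonies.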